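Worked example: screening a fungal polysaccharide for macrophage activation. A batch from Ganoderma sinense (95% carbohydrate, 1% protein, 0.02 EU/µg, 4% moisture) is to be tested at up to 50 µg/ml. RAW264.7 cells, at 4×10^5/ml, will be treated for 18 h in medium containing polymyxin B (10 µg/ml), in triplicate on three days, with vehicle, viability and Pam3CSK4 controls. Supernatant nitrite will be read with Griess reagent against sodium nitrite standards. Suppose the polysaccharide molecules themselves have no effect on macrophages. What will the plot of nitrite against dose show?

Activated RAW264.7 cells make inducible nitric oxide synthase, and the nitric oxide it produces accumulates in the medium as nitrite, which the Griess reagent detects. If the polysaccharide is inert, nitrite can rise with dose only if something else in the preparation stimulates the cells. The natural suspect is bacterial lipopolysaccharide (LPS), because these cells are very sensitive to it and its concentration would climb with every increase in dose.

The batch specification lets us work out how much is present. At the top dose, 50 µg/ml multiplied by 0.02 EU/µg gives 1 EU/ml. Using the rough conversion of 10 EU per nanogram, that is about 0.1 ng/ml of LPS, with proportionally less at each lower dose. Even unopposed, this is near the bottom of the range that induces nitrite in these cells, where strong responses are usually obtained with tens of nanograms per millilitre or more.

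The medium also contains polymyxin B, which binds the lipid A portion of LPS and prevents it from activating TLR4. At 10 µg/ml, it is in roughly 100,000-fold excess by mass. Neutralization can be incomplete with heavy contamination or some forms of LPS, but here the starting amount is already marginal, and even partial blocking would leave too little to give measurable nitrite in 18 hours.

Pam3CSK4 acts through TLR2 and TLR1, so it should still raise nitrite clearly in the presence of polymyxin B. Together with normal viability, that will show that the cells were able to respond.

The plot of nitrite against dose will be flat. Every concentration up to 50 µg/ml will sit at the vehicle baseline within replicate scatter, probably around a few micromolar or less and near the assay's detection limit.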